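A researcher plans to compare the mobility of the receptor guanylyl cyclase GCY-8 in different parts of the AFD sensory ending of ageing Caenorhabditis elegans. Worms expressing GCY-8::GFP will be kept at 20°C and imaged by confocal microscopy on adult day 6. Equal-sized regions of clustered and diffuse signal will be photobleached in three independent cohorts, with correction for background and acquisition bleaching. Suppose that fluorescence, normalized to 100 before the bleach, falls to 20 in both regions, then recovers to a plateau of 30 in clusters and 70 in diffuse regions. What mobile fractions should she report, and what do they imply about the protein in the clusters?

She should report mobile fractions of 12.5% in clusters and 62.5% in diffuse regions, implying that most clustered GCY-8::GFP does not exchange with its surroundings during the recording.

The mobile fraction is the fluorescence recovered divided by the fluorescence bleached. For clusters this is (30 − 20)/(100 − 20) = 0.125, and for diffuse regions it is (70 − 20)/(100 − 20) = 0.625. The corresponding immobile fractions are 87.5% and 37.5%.

In a compartment as small as the AFD ending, bleaching can deplete the fluorescent pool available for recovery, making both values somewhat low. However, the regions are equal in size and bleached to the same depth, and diffuse regions recover well, so depletion is an unlikely explanation for a fivefold difference.

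The clusters therefore behave as stable assemblies with little exchange, unlike freely exchanging liquid droplets. This is consistent with aggregation or tight anchoring, although photobleaching alone does not distinguish the two or show whether the cyclase is still active.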